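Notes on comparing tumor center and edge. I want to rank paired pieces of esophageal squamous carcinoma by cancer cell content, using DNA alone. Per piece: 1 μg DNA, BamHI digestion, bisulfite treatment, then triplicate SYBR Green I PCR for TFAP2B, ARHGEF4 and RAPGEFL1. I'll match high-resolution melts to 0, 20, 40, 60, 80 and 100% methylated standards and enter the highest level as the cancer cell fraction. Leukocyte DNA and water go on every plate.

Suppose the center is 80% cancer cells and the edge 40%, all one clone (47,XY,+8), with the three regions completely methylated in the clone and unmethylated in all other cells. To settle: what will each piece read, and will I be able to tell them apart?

Bisulfite converts unmethylated cytosine to uracil and leaves methylated cytosine intact, so methylated templates give products that are richer in GC and melt at a higher temperature. Matching a melt to the standards estimates the fraction of copies of that locus that were methylated. Standards treated the same way share any PCR preference for one form. The fraction of copies equals the fraction of cancer cells provided that cancer and normal cells carry the same number of copies of the locus.

The clone is aneuploid, so does that hold? Its only gain is chromosome 8. TFAP2B is on chromosome 6, ARHGEF4 on 2 and RAPGEFL1 on 17, so every cell contributes two copies of each. The extra chromosome adds roughly 2% to the DNA per cancer cell, but leaves the ratio of methylated to unmethylated marker copies unchanged.

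For every 100 cells, the center supplies 160 methylated copies out of 200, and the edge supplies 80 out of 200. All three markers should agree, so taking the highest gives the same value. Leukocyte DNA should match the 0% standard, and water should give no specific product.

The center will read 80% and the edge 40%. They lie two full standard steps apart, so triplicate melts should separate them clearly and correctly rank the center above the edge.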